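When does an experiment really begin? Marrow taken from mice lacking certain genes throughout the body can produce extra bone-resorbing cells in a dish, although deleting those genes after harvest has no detectable effect. Life inside the mutant animal possibly primes the precursors, so the genes get credit for acting within cells where they may not.

Likewise, nematodes raised at 24 °C rarely form large stress granules in the gonad core when heated, while those raised at 20 °C usually do. Acclimation may be responsible. Marrow and worm need share no mechanism, but each gives a result shaped by conditions that it has already left.

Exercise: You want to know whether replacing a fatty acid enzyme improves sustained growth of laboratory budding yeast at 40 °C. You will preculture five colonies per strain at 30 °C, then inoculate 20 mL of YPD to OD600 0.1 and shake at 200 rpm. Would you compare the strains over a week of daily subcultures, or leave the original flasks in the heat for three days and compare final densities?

Solution: The yeast also comes to the test from another environment. Its preculture stands where the donor mouse and the rearing incubator stood. Whether history creates a difference or conceals one must be learned for each system, and here it can conceal one: an improved strain may match its parent through two daily passages. You would wrongly call the replacement useless.

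One untested explanation is that both strains start with enzymes and lipids made at 30 °C. Inherited material roughly halves per doubling, so extra days in a saturated flask would remove little. And whereas the worms should be kept cool until tested, this question requires continued growth in the heat.

Choose the subcultures. Every 24 hours, measure each lineage and restart it at OD600 0.1 at 40 °C. A reading of 2.0, for example, calls for 1 mL of culture and 19 mL of fresh YPD. Carry on for seven passages even if the first two show nothing, and longer if either strain is still changing. Then compare the stable 24-hour densities, using one mean per lineage from the last three passages.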